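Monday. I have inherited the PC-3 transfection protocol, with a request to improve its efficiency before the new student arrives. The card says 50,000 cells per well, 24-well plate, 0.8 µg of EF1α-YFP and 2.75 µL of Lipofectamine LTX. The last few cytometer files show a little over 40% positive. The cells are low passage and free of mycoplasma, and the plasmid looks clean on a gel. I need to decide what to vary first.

I doubt that entry is the obstacle, because PC-3 takes up a lot of plasmid. It also reacts to DNA by making interferon, so our recipe could be suppressing its own expression. That makes dose my first variable, and I need to go a long way down. Merely halving it could miss most of the benefit, since the best region is probably near 0.1 µg.

I'll keep 0.8 µg as my reference and add 0.5, 0.25, 0.1 and 0.05 µg, in triplicate for both a 24-hour and a 48-hour reading. Two habits need resisting. I would normally shrink the LTX along with the DNA, but it stays at 2.75 µL. I would also normally balance with empty backbone, but the sensors would presumably see that just as well.

I'll log YFP percentage, intensity and live counts, then put the smallest dose that ties for best on the card. Well over half positive seems plausible, though I can't assume it for this plasmid. The immune explanation is only likely, so I'll save RNA, including from lipid-only wells, to see whether IFNL1 falls with dose.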